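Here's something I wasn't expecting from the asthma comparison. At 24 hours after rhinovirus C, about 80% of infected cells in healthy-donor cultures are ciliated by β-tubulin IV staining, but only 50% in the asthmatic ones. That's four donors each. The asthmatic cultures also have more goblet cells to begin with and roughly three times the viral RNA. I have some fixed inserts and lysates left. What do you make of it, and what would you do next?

My best bet is that many of those cells are ciliated but have lost their tuft staining. Rhinovirus C enters through CDHR3, which is largely confined to ciliated cells, and can disperse apical acetylated tubulin by 12 hours while FOXJ1 persists. Threefold more RNA suggests that infection is further along in the asthmatic cultures. Alternatively, they may contain more immature or mixed ciliated and secretory cells that carry CDHR3 without a full tuft. True goblet cell infection is possible but less likely, and abundance alone wouldn't make them susceptible.

I'd stain the remaining inserts for viral antigen or dsRNA, β-tubulin IV, FOXJ1 and MUC5AC, including mocks, and score full stacks blind. Count FOXJ1-positive cells as ciliated and record tufts separately. FOXJ1 with MUC5AC suggests a mixed state, while MUC5AC alone would make broader tropism worth pursuing.

This pattern may not hold in every system, or for β-tubulin IV at 24 hours, so check it. If FOXJ1-positive cells lack tufts more often when infected than in neighbours and mocks, that favours damage over immaturity. FOXJ1 can also fall, so keep a piece for a basal body marker. CDHR3 is a poor backup because infection can reduce it.

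Use the lysates for CDHR3, FOXJ1, MUC5AC and interferon transcripts. If you can recover DNA, genotype CDHR3 rs6967330, because the asthma risk allele increases surface receptor and could easily skew four donors per group.

Plot each donor's ciliated fraction against viral RNA, then run a time course at roughly 8, 12, 16 and 24 hours. If the gap disappears with FOXJ1 scoring, early on or at matched viral load, tuft loss is the likely explanation.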